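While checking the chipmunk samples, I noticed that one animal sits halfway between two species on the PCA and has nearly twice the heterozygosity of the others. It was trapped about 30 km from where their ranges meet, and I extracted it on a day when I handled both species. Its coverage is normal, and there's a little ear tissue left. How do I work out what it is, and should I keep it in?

My first suspicion is a mixture of DNA from both species, given the shared extraction day, but an F1 hybrid is plausible 30 km from the contact. Both give that PCA position and heterozygosity at normal coverage, so leave it out while you check.

Start with the existing reads, at sites fixed for different alleles in your other animals:

- Contamination gives both alleles nearly everywhere, usually with read fractions consistently off 50:50. An even mix can mimic an F1, so also check the mitochondrial reads. Substantial amounts of both species' haplotypes point to a mixture.
- An F1 is heterozygous at nearly all these sites, with balanced reads and one mitochondrial haplotype. A male should also carry only one species' X.
- A later generation hybrid has long blocks switching between heterozygous and homozygous ancestry, which contamination won't produce.

To confirm, extract half the remaining ear on a separate day with fresh reagents, a clean blade and a blank. Sanger sequence three or four diagnostic nuclear loci from both extracts. If the new one shows a single species, make a new library and screen the rest of that day's batch. If it stays mixed with two mitochondrial types, the tissue itself is probably contaminated, so drop it.

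If it's a real hybrid, report it and keep it for admixture analyses, but exclude it from species diversity and divergence estimates.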